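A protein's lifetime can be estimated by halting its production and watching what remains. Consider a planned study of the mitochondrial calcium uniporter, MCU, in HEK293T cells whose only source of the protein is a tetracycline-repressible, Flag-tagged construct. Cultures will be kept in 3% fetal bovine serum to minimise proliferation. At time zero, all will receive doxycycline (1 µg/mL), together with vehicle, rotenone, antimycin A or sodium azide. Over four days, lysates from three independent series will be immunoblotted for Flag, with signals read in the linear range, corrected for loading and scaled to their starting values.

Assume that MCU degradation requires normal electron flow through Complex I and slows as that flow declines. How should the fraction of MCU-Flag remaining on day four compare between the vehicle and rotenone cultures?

The straightforward prediction is that more MCU-Flag will remain with rotenone. Doxycycline shuts off transcription of the construct, and once the existing mRNA has decayed, the blot follows protein that has already been made. Rotenone blocks electron flow through Complex I, so under our assumption that protein will be degraded more slowly.

Doxycycline itself deserves a moment's thought, because tetracyclines can inhibit mitochondrial ribosomes, which make seven subunits of Complex I. Might it stabilise MCU in the vehicle cultures too? To erase the difference, it would have to suppress electron flow nearly as strongly and as early as rotenone does. At 1 µg/mL, however, inhibition of mitochondrial translation is partial, and complexes that are already assembled keep working until they are turned over or diluted. Any loss of flow should therefore be incomplete and develop over days, whereas an effective dose of rotenone stops most of it within minutes. Doxycycline might narrow the gap somewhat, but it should not close it.

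Cell division also contributes to the signal's decline. HEK293T cells still divide in 3% serum, diluting the tagged protein within each equally loaded sample. Since rotenone slows growth, this pushes in the same direction as slower degradation. Cell counts would be needed to turn the curves into true degradation half-lives, but the predicted order is unchanged.

The original expectation therefore holds. On day four, the rotenone cultures should retain a larger fraction of their starting MCU-Flag than the vehicle cultures.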